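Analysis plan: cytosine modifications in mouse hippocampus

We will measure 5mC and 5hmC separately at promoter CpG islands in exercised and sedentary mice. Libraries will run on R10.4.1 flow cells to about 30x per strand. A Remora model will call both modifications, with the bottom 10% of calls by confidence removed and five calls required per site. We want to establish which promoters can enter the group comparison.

Eligibility will depend on passing calls at each site. In mouse, as in human, confidence filtering removes island and promoter sites disproportionately, so average depth would overstate what we can compare. We will measure the size of the loss for our own model and depth.

Using the first libraries, we will fix a genome-wide threshold and record total and passing calls, with strands handled as in the final comparison. For islands, promoters and the remaining genome, we will count sites that reach five calls before filtering but not afterwards. Sites that never reach five will be reported separately. Survivors whose discarded share exceeds the genome-wide share will be flagged, and power estimates will use passing calls in our promoters.

If few targets are affected, we will proceed and report the loss. Heavy loss would ordinarily favour Rockfish, which retains all calls, but it cannot separate our two modifications. We will therefore keep Remora and try further sequencing where raw depth is marginal, recounting because rescue is uncertain. We will not relax the filter without bisulfite validation.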